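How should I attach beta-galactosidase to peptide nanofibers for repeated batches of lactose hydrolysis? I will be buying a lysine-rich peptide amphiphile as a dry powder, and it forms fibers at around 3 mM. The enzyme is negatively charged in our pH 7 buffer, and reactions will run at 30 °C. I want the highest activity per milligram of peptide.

Since you are making the carrier yourself, you decide whether the protein ever meets its raw ingredient. Small molecules that are free to contact an enzyme can inhibit it even when they are innocuous packed together.

Adding your powder directly to galactosidase could therefore cost activity and make useful fibers look poor. Some cationic peptide monomers do this to RubisCO, which works well on their finished structures. The evidence covers only a few related peptides, so test your pair: compare enzyme alone, enzyme with just-dissolved peptide, and enzyme with an equal concentration of isolated fibers.

Unless the monomer proves harmless, make the fibers first, remove what hasn't assembled, and add enzyme last. Start with 3–5 mM peptide, a brief sonication and three days at room temperature. Collect the fibers at about 400,000 g for an hour at 4 °C and take them up in clean buffer. Give the enzyme 16–20 hours at 4 °C to bind, then spin and resuspend once more.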